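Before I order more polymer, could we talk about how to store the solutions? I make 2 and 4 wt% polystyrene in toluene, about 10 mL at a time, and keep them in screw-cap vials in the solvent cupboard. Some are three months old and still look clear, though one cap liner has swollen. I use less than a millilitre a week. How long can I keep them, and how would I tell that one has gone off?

Polystyrene in toluene is chemically stable for a year or more if kept dark and well sealed, so your three-month-old solutions are probably fine. The exception is the vial with the swollen liner. Discard that one, since it may contain extracted additives and have lost solvent. As a working rule, I'd allow six months for routine films and use solution less than a month old for sensitive wetting or viscosity measurements.

The usual failures are evaporation and contamination, and both can leave the liquid perfectly clear. To check a vial:

1. Spin a film with your usual settings and compare its thickness with earlier ones or a fresh batch. More than about 5% thicker suggests evaporation. This is the best test for your existing stock.
2. Inspect that film under a microscope. Specks and comets suggest dust, which a 0.2 µm PTFE filter should remove. Persistent craters, haze or unusual dewetting mean you should replace the solution.
3. Hold the vial against a light, and discard it if you see cloudiness, strands or yellowing. A crust around the neck suggests a poor seal.
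4. From now on, weigh the capped vial after each use and before the next. Losing 1% of the solution's mass raises the concentration, and roughly the film thickness, by 1% of its value.

Use glass vials with solid PTFE-lined caps, stored upright at room temperature in your solvent cupboard. Avoid rubber and polyethylene liners, and don't rely on Parafilm, which toluene attacks. Refrigeration is unnecessary and invites condensation when you open them.

At your rate of use, I'd make 3 to 5 mL of the 4 wt% in a small vial, let it dissolve overnight, and dilute a portion with an equal mass of toluene when you need 2 wt%. You may not need to order much, either: a millilitre a week at 4 wt% uses under 2 g of polymer a year.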